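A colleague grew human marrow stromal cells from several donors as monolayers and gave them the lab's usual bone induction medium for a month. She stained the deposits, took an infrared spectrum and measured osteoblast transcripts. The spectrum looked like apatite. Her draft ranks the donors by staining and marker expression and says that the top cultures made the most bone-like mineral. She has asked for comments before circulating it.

The ranking is premature, because that medium relies on 10 mM β-glycerophosphate. The phosphate it yields varies with each donor's alkaline phosphatase, with culture age and with time since feeding. Free phosphate moves osteoblast markers, so the ranking may partly reflect unequal dosing.

She should repeat the cultures with 3 mM sodium phosphate in its place, diluted 1:100 from a sterile 0.3 M stock at pH 7.4. The RNA comparison also needs induced controls with no phosphate supplement.

Neither the stain nor the spectrum excludes nonspecific precipitation. She should wash and fix the layers using Tris-buffered saline, extract them in 1 M HCl for 48 hours at 37 °C, and centrifuge. Calcium is then read with o-cresolphthalein complexone and phosphate with malachite green. A molar calcium-to-phosphate ratio well under bone's 1.63 points to precipitate, however heavy the deposit. Naming the phase requires X-ray diffraction.

Laboratories have had mixed results with this approach, so she should confirm steady phosphate in her own spent medium before ranking anyone.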